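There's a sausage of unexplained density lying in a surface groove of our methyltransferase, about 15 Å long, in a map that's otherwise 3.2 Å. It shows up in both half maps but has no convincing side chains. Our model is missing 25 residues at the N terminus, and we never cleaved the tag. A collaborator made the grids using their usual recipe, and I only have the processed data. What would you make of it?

My best bet is part of your missing N terminus or tag, bound in the groove with partial occupancy or in several registers. Fifteen ångströms is four or five extended residues, or about ten in a helix. Appearing in both half maps argues against noise, but doesn't identify it.

I'd consider these candidates, in order:

1. For the N terminus or tag, measure the distance to the first modelled residue, including in neighbouring subunits. Allow about 3.3 Å per missing residue, going around the surface. Low-pass filter the unsharpened map to 5 or 6 Å and lower the contour to look for a connection. If the groove normally binds a peptide substrate, the tail could be mimicking it.

2. Detergent or PEG from grid preparation can also give a smooth tube, with detergent particularly likely in a hydrophobic groove. Less commonly, a short peptide is added in large excess to improve particle orientations, and could occupy a substrate groove. Ask your collaborator for the full recipe, including anything added just before freezing. That email is your quickest test.

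3. Something may have co-purified. A strongly basic groove would suggest a scrap of nucleic acid, which a high A260/A280 ratio would support. If this is the cofactor pocket, overlay a homologue with SAM or SAH bound, since these are about the right length.

If you have the particle stack and alignments, try focused 3D classification without alignment, using a soft mask around the groove and its surroundings, after symmetry expansion if applicable. An occupied class may reveal side chains or the connection. An AlphaFold prediction of the full tagged construct is a cheap supporting check.

Should the answer matter biologically, make new grids with the tag cleaved and the recipe unchanged. If the density persists, try an N-terminal truncation or omit the suspect additive. Comparing activity before and after cleavage is also worthwhile if the groove is near the active site.

Otherwise, leave it unmodelled and describe it as unassigned density. I'd build UNK residues only if the backbone becomes convincing.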